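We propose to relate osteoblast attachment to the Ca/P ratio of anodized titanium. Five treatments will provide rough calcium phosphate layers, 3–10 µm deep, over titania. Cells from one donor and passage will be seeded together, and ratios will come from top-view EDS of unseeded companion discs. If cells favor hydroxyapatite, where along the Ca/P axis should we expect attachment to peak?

Review: Variation among cell batches would be the customary objection, but one donor and passage answers it. My concern is that the horizontal axis comes from a method built for flat, homogeneous specimens. When each specimen departs from that ideal in its own way, points can slide by unequal amounts, moving a peak or scrambling a trend.

Here each treatment brings its own topography, which may suppress phosphorus X-rays or hold calcium-rich deposits; the cause is unsettled. Attachment might peak near an apparent 2.1, and you would credit excess calcium for a response to ordinary apatite.

Top-view EDS can put these coatings up to roughly 0.5 higher than cross-sections do, so don't count on a peak at 1.67. Take diffraction patterns from the companion discs, then section and polish them. Run three or more line scans per treatment at 12 kV and average the outermost 2 µm. Such values have modest support from their closer agreement with diffraction, so plot attachment against them and report the top-view values alongside.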